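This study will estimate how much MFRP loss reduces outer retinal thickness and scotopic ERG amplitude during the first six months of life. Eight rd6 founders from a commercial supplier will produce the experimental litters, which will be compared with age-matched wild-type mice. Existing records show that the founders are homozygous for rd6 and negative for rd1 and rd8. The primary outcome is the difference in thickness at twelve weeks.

An immediate comparison could charge MFRP loss with damage from *Pde6b* rd10, which escapes rd1 testing and eliminates the outer nuclear layer by six weeks in homozygotes. Its frequency in commercial rd6 stock is unknown. Before mating, we will therefore Sanger sequence *Pde6b* exon 13 in all eight founders and accept only those wild-type at c.1678. The primary analysis will include only their descendants. Litters will undergo OCT at four and six weeks, and any subset with detachment or severe thinning will prompt a search for another mutation before we attribute the effect to MFRP.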